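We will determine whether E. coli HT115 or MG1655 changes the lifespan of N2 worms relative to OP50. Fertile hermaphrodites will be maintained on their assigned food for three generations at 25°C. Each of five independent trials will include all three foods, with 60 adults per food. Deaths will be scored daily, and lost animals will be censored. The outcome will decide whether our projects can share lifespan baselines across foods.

The primary analysis will be a generalized Wilcoxon test, fixed before scoring begins. These diets are expected to act chiefly during the first ten days of adulthood. Later deaths can dilute or cancel that difference in a logrank test, concealing a gain of a day or two.

Each K-12 strain will be compared with OP50 using `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)` in R, with Holm correction across the two comparisons. Logrank results (`rho = 0`) will accompany these and remain secondary whichever p-value is smaller.

We will report differences in Kaplan-Meier mean lifespan with 95% confidence intervals, together with ages at 75% mortality. Any statement that an effect is too small to matter must rest on those intervals. A nonsignificant logrank result or a hazard ratio near one will not justify sharing baselines.

To verify timing, daily mortality, −ln(1 − deaths/number at risk), will be averaged across trials and plotted logarithmically against age. Parallel lines will indicate proportional hazards. A reproducible early advantage that fades will be described as reduced early mortality.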